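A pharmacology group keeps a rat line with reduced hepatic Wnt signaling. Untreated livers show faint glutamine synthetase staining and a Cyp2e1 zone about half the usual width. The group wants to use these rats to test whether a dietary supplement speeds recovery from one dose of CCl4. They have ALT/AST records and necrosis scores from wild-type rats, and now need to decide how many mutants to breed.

Measure initial injury in a small pilot before sizing the study. Dose mutant and wild-type rats identically, include vehicle groups for both, and compare ALT/AST and necrosis over the first two days.

**1. Why not simply halve the wild-type injury?**

Cyp2e1-positive cells do not necessarily die. Mice that lose endothelial Wnt secretion through Wls deletion before a single dose can show no detectable injury while retaining stained layers. If these rats behave similarly, the supplement will have nothing to heal.

**2. Should the group therefore assume that the rats are resistant?**

No. That protection rests on limited mouse evidence, and even mice vary by mutation. Stellate cell Rspo3 deletion reduces necrosis, whereas endothelial Rspo3 deletion affects glutamine synthetase without changing injury. Only the pilot can place this line.

**3. What if the mutants are spared?**

The supplement needs testing in animals that sustain damage. To examine recovery without endothelial Wnts, the group could give inducible Wls mice CCl4 first, trigger deletion afterwards, and confirm similar day 2 ALT/AST rises across groups.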